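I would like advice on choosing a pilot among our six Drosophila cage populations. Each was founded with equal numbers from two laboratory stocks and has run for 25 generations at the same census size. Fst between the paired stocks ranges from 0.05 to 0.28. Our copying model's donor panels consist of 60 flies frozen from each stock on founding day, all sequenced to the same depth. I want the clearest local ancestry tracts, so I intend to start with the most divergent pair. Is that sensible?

Yes, start with the cage whose stocks have an Fst of 0.28. Divergence becomes an unreliable guide when the sources are unobserved and the available donors are about equally related to both, leaving the model little to distinguish them by. Your donors are samples of the actual stocks, frozen when the cages began. The differences that Fst measures are therefore directly available to the model. Your cages also match in age, starting proportions and panel quality, so greater divergence should give clearer tracts.

Proceed with the ordinary analysis. Apply the same variant filters to the cage flies and the frozen flies, phase them, and fit the pilot with its two founding stocks as donors. Calculate expected accuracy from the ancestry probabilities, and check that tract lengths are broadly plausible for 25 generations, allowing for the absence of crossing over in males. Then work through the other cages in descending order of Fst. Cages with similar values may swap places by chance, but expect the least certain boundaries towards the 0.05 end.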